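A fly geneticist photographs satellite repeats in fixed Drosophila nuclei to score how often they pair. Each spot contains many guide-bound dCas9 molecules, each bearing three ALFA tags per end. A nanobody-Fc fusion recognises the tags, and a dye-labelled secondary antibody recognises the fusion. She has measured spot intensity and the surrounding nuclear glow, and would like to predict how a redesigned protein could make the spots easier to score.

Write background-subtracted brightness as S = B × L, where B counts bound proteins and L is light per protein. Antibody layers make L approximately k × n for n between three and twelve tags. Short linkers leave k effectively unchanged, so spacing will not help. At constant B, six tags per end gives S(new)/S(old) ≈ 12/6 = 2, so she should build that. Extrapolation fails at twelve per end, where labelling fades and background grows, perhaps because B falls. These rules are lightly tested, so she should verify the doubling in flies at matched protein concentrations.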